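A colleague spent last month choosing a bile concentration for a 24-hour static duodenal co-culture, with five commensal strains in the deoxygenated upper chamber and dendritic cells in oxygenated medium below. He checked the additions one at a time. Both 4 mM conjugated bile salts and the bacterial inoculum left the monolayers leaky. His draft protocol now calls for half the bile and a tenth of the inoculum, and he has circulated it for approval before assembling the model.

Clearing each ingredient separately assumes that their harms add up, which may be wrong here. Bile and commensals can offset each other's damage under apical hypoxia, so he may have abandoned a working combination without trying it. Halving the bile could even encourage overgrowth.

He should restore the inoculum and test 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without bacteria in the assembled model. Sterile aerobic wells at 0 and 4 mM will reveal the role of oxygen. The readouts should be live/dead staining, Lucifer Yellow permeability, basal cytokines and viability qPCR for each strain.

Approval should rest on the combined wells, even if both single-addition controls fail again. He should adopt the dose nearest 4 mM at which viability and barrier function match sterile, bile-free hypoxic wells, allowing for replicate variation. Any damaged combined well needs its inoculation verified. Because the protection is not widely established and its mechanism is unknown, he should repeat this whenever the donor or consortium changes.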